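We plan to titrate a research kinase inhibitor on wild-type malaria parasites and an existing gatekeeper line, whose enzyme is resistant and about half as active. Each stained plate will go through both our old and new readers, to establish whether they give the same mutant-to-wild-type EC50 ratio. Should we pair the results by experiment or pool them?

A weakened enzyme judged only through growth does give me pause, because another route may be doing some of its work. Gatekeeper mutants can apparently lean on a second kinase, and if the compound inhibits that too, resistance can disappear or reverse. That misleads anyone using the ratio to identify the drug's target.

You, however, are asking whether two instruments agree about the same wells. Any compensation is identical for both and cannot create a disagreement, so you need no extra compounds or enzyme assays. Pair by experiment, take the difference between the readers' log ratios, and compare its confidence interval with a tolerance chosen beforehand.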